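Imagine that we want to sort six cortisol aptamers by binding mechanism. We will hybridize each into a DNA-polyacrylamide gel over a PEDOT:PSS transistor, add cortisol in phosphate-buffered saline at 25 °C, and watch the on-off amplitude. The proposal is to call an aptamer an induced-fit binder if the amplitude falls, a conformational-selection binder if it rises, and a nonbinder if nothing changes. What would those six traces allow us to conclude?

Notice that every label rests on a sign measured at 25 °C alone. On this transistor, a single aptamer can land in all three of our categories. It lowers the amplitude around 20 °C, gives no significant response from 25 to 30 °C, and raises the amplitude around 35 °C. Through that quiet stretch, it still binds cortisol in solution. We know the complete pattern for only one sequence. A second also reverses but responds at 25 °C, so you cannot borrow one aptamer's quiet range for another.

Here is how I want you to proceed. Take all six to about 21, 25 and 35 °C, adding any temperature at which you mean to use them. Give a single near-saturating dose, and go well above the solution dissociation constant, because an immobilized aptamer may bind with weaker apparent affinity. Write down whether the amplitude goes up, goes down or stays put.

At each temperature, also run vehicle alone and a gel carrying nonspecific DNA. You can trust the comparison when the aptamer's result repeats and those controls are flat. If they change direction too, you are probably watching an artifact. When you switch device batches, compare directions and leave magnitudes aside. If you want apparent affinities, do a separate titration at every temperature that responds.

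For a flat trace, go to the isothermal titration calorimeter at that same temperature. A binding curve that stands clear of the dilution control means that you have a binder. This costs far more sample, and it speaks only for the free molecule.

Now, can we recover mechanism from the signs? Temperature probably reshuffles the unbound conformations, so that binding compacts the DNA layer in the cool and extends it in the warm. But we deduce that thickness from electrical measurements, and polarity proves no particular shape change. So report each aptamer's sign with its temperature, and assign no mechanism without independent structural or kinetic evidence.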